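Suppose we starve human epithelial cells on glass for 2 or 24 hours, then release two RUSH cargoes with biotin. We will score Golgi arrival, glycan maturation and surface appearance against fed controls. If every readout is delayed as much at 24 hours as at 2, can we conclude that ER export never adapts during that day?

All these readouts lie downstream of one starting event. Tests with a common dependency fail together: clearing, death staining and colony counts all miss a yeast's change of shape near a toxin, because all need inhibition or death.

Here everything waits for unhooking. If starvation slows that step, every readout stays late and adaptation goes unseen.

The conclusion is therefore unsupported, however many RUSH cargoes agree. Other assays can return to normal by 24 hours while RUSH does not, though release is only one possible explanation. At both times, measure an aggregating FKBP cargo freed by 50 µM SLF ligand, and endogenous SNAP-tagged ERGIC-53, which requires no release. Report a lasting general defect only if these also remain slow.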